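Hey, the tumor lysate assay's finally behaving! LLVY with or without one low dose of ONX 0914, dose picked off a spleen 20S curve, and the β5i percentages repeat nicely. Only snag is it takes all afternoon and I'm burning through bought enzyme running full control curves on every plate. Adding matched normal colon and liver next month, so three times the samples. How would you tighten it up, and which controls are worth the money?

Drop the full curves from routine plates and use a pooled lysate as your running control, but recheck your dose first. Spleen 20S is mostly immunoproteasome, while liver, gut and some tumors also contain β1-β2-β5i intermediates, which can need more ONX 0914. Their surviving activity gets counted as β5, so repeatable percentages can still be too low and skew your tumor versus normal comparison. The size of this effect in tissue is uncertain, so measure it once.

1. Titrate eight to ten doses, from 10 nM to 10 µM, in pooled tumor, colon and liver lysates, and against spleen and constitutive 20S. Include purified β1-β2-β5i if you can get it, and choose a dose that fully blocks it while sparing constitutive 20S, possibly around 1 µM for 30 minutes at 37 °C. Otherwise, take the highest dose that spares constitutive 20S and report β5i as a lower bound.
2. Confirm that this dose removes nearly all Ac-ANW-AMC activity (β5i) in each pool while sparing Ac-WLA-AMC activity (β5). Where β5i is low, a little β5 inhibition inflates its share.
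3. Check protein linearity once per tissue, at roughly 2 to 20 µg per well, then fix the load.
4. Run each sample in duplicate with vehicle, the chosen ONX dose and 5 µM epoxomicin. The epoxomicin is worth paying for, especially in liver, where other proteases can cleave LLVY. Calculate the share as vehicle minus ONX, divided by vehicle minus epoxomicin.
5. Put substrate blanks and the pooled lysate, under all three conditions, on every plate. Freeze single-use aliquots at minus 80 °C and set acceptance limits from the first five or six runs.
6. Save purified enzyme curves for new inhibitor stocks or a drifting pool. AMC standards are only needed for absolute rates.

For speed, prepare and quantify lysates beforehand, dispense from strip tubes with a multichannel, and preincubate the next plate while the first reads for 20 to 30 minutes. Keep preincubation time identical, since ONX inhibition keeps building. A 96-well plate holds four complete patient sets plus controls, so keep matched tissues together, and consider 384 wells if reader time becomes limiting.

If no dose separates the subunits cleanly in the normal tissues, report ONX-sensitive activity and confirm a subset with ANW and WLA or an activity probe gel. Before calling the resistant activity constitutive, check whether immunodepleting β5i lowers it.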